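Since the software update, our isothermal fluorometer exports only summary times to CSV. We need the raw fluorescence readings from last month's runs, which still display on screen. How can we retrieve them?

If the curves still display, the readings are almost certainly in the native run files. Back those up first, and avoid reinstalling or downgrading on the original system.

1. Open a run and look for raw or amplification data under advanced export, or right-click the graph. Try an administrator login too, since updates can reset permissions.
2. Open the copies in the manufacturer's desktop software, or the previous version on another computer.
3. Inspect a copy in a text editor, as some formats are simply XML, ZIP archives or SQLite databases.
4. Send the manufacturer a run file and both version numbers, and request a conversion.

As a last resort, digitise screenshots with WebPlotDigitizer and label the values as approximate.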